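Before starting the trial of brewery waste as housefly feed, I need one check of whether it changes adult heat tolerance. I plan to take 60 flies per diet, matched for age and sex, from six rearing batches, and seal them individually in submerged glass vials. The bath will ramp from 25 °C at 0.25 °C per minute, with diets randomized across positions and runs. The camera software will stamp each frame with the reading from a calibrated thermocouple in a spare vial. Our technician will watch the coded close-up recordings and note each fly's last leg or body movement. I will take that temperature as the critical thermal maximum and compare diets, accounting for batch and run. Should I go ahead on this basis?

Picture one fly going into its vial. It is sealed in with a fixed supply of air, and since houseflies generally fail somewhere in the mid-forties, it will be there for about eighty to ninety minutes. Could it run short of oxygen first? Even a five millilitre vial holds about a millilitre of oxygen, and from general insect metabolic rates I would expect a warm, restless fly to use a few tenths of that at most. With ordinary vials, suffocation is an unlikely endpoint.

It also goes without food and water, so a diet that changes its reserves might masquerade as one that changes heat tolerance. But an hour and a half is short for starving a housefly, and still, enclosed air limits drying. I would let that worry go too.

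Next the heat has to reach it. Brewery waste could produce larger or smaller adults, but a fly follows the surrounding air within a minute or so. At a quarter of a degree per minute, any difference in lag due to size is tiny. The vial's own lag is covered because your thermocouple sits inside another vial, and randomization spreads bath gradients across both diets.

Then the fly loses coordination, falls, twitches and stops. Last movement comes later than loss of righting, so your values may run above those based on knockdown. It is nevertheless an accepted endpoint, applied equally to both groups. Might a sluggish fly be scored early? Heat provokes vigorous movement and spasms before coma, and close-up recordings let the technician find the true last twitch. Coding keeps expectations out of that judgement, and the stamped frame ties it directly to a temperature.

Finally, the reading enters an analysis that recognizes shared batches and runs. If individuals vary by around a degree, sixty per diet should reveal a difference of roughly half a degree to a degree, depending on how consistently the batches respond.

I am confident this is a sound check for your purpose. Go ahead as planned.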